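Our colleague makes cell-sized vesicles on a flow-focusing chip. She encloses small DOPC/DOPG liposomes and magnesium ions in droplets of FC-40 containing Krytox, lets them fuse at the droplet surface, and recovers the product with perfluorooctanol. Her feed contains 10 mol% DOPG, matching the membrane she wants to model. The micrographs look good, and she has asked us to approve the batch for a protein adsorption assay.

Most people would copy the feed ratio onto the label, but droplet fusion and release favor DOPG. If DOPC carries through a third as well, her membranes contain about 25% DOPG. That factor is unverified for chips, so she needs her own. She should run feed and product by LC-MS with internal standards and take each lipid's final-to-initial signal ratio, relative to DOPG's. Dividing each desired fraction by that retention and rescaling to 100% gives the new feed. Approval should wait until she has measured the remade vesicles' composition.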